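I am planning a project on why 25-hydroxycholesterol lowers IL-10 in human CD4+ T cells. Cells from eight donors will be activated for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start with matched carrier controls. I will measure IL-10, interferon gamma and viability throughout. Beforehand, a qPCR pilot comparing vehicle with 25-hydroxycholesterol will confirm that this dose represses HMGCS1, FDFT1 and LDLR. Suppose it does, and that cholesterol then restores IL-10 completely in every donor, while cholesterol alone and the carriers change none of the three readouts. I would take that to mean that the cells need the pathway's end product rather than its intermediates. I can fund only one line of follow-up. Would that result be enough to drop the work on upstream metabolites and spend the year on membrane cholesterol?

The logic of your rescue is that 25-hydroxycholesterol keeps the pathway suppressed while you supply only its end product. If IL-10 returns under those conditions, the intermediates are unlikely to be what was missing. Complete rescue in eight donors would leave little room for chance, and viability and interferon gamma should expose general toxicity. Since cholesterol alone does nothing, you also aren't just adding an independent stimulus for IL-10.

But is the oxysterol still acting when both compounds are present? Soluble cholesterol is usually cholesterol complexed with methyl-β-cyclodextrin, with the cyclodextrin in considerable molar excess. It exchanges sterols readily and binds 25-hydroxycholesterol too. With only 2 µM oxysterol, and everything added together, it could hold much of your inhibitor in the medium or draw it back out of the cells.

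Those cells would then behave as though they had received a much lower dose. IL-10 would recover in every donor, because the same chemistry would occur in every well. Cholesterol alone and the carriers alone would do nothing, since there would be no oxysterol to capture. Your pilot would also pass, because it never tests the combination. You could therefore obtain this entire result even if IL-10 depended on an upstream isoprenoid, or on another action of the oxysterol such as LXR activation.

Extending the qPCR to the combination would help, since recovery of the three transcripts would show that suppression had been lost. Continued repression would be less decisive, because delivered cholesterol represses those genes itself. You would also need to know how much oxysterol reached the cells.

So no, I would not drop the upstream work on that result. I can't tell how much sequestration occurs at your concentrations, but it is plausible enough to settle before spending a year. Run the qPCR in all four arms, and measure cell-associated 25-hydroxycholesterol by mass spectrometry with and without soluble cholesterol. If IL-10 returns while both oxysterol uptake and repression persist, membrane cholesterol becomes the line I would fund.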